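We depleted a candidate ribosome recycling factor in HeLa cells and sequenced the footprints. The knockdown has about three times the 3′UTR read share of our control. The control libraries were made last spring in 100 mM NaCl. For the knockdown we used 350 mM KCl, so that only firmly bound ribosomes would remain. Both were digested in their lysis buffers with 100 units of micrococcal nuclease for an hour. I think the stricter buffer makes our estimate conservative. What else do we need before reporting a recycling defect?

Reads in 3′UTRs come from protected fragments that last through the nuclease step. They hold up well in high salt, but digestion eliminates them sooner than coding footprints. Their share thus tends to be greater at 350 mM than at 100 mM, probably because the enzyme works more slowly, though the mechanism remains unconfirmed. Your buffer change pushes in the same direction as your hypothesis, so the estimate is not conservative and could be entirely technical.

You need a comparison in which salt is controlled as carefully as enzyme dose.

1. Grow control and depleted cells together, with biological replicates, and lyse them with the same detergent.
2. Divide every lysate between 100 and 350 mM KCl, each with 5 mM magnesium and 5 mM calcium.
3. Digest equal inputs with 100, 300 and 600 units for an hour at room temperature. Include 600 units for 2.5 hours as a heavy endpoint.
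4. Match samples by their gradient traces, footprint size distributions and proportion of 18S rRNA reads. Matching units alone is insufficient.
5. Express 3′UTR reads as a fraction of all mRNA reads. Look first at the control cells across buffers. The salt effect has had little replication and other labs' results are mixed, so this is your check on how large it is in your system.
6. Compare knockdown with control within one buffer at equivalent digestion. The mild 350 mM condition should retain the most signal. Only an excess that persists here can be attributed to depletion.
7. Before naming individual targets, require at least 100 reads per gene and account for the fraction of transcript length occupied by the 3′UTR.

If an excess remains, examine its origin with tagged-ribosome purification, a binding-protein motif search and foreign RNA added before digestion. Describe it cautiously, since RNA bound to ribosome surfaces can resemble post-termination footprints.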